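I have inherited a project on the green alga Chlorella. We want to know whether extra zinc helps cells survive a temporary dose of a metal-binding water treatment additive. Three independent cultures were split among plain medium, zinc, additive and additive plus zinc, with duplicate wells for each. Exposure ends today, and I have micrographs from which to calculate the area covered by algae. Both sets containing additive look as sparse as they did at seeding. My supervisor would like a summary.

The question concerns survival, but my pictures record growth. Zinc might keep these cells alive while the additive still prevents division, and I would see the same sparse field as if they had died. I need to give them a chance to grow before writing anything.

I will save today's measurements, gently pellet the cells from every well, and return them in ordinary medium without additive or extra zinc. The additive-only cells get exactly the same handling, because their unaided regrowth is my baseline. After checking for cell losses, I will wait about four days, longer if growth is slow, and repeat the imaging with the same settings.

On each date, my estimate is coverage with additive plus zinc minus coverage with additive alone, compared within cultures. A gap that opens only afterwards would mean zinc preserved the capacity to recover. Equal regrowth would suggest trying more additive, and no regrowth would suggest less.

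I am borrowing this idea from limited evidence in chytrids, so these plates must show whether it applies to algae. Zinc could also help simply by binding the additive.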